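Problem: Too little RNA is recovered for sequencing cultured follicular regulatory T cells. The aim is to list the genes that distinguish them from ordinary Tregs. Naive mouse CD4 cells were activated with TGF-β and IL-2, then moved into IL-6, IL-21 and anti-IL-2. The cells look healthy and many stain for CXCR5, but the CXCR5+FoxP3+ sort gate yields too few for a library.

Remedy: Drop the second stage and the added IL-2. IL-6, IL-21 and anti-IL-2 erode culture-induced FoxP3, while extra IL-2 suppresses CXCR5. TGF-β induces both markers when the cells are left with their own IL-2.

Activate fresh naive cells on anti-CD3 and anti-CD28, adding only TGF-β (start at 5 ng/mL), anti-IFN-γ and anti-IL-4 (10 µg/mL each) at seeding. Do not replate. Sort on day 3.5, expecting around 40% double-positives. That estimate comes from one laboratory, so check a pilot well by intracellular FoxP3 staining before booking the sequencing.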